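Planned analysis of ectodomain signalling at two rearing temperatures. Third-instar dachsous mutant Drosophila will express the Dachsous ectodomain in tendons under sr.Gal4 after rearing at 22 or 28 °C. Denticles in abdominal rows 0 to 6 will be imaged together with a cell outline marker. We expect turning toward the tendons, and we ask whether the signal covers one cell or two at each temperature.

Range will be judged against fat mutants expressing the same construct. Weak shifts two cells from tendons occur even without Fat and are likely nonspecific, so a difference from driver-only larvae cannot by itself establish a two-cell range.

Each temperature will include both mutants, with and without the transgene, all carrying the driver on matched backgrounds. We will start with five larvae per group, which may miss weak relay.

Outlines will define rows 1, 2, 4 and 5 as adjacent and rows 0 and 6 as distant. Row 3 is ambiguous and will be excluded. Blind scores per row and larva will equal (anterior-pointing − posterior-pointing)/total denticles, with sideways denticles in the total.

Once the control's adjacent rows are confirmed to lack clear repolarisation, we will calculate (dachsous with transgene − dachsous baseline) − (fat with transgene − fat baseline), with confidence intervals across larvae. This presumes similar, additive nonspecific effects.

At each temperature, a clear adjacent response will be reported as one cell, rising to two only where row 0 or 6 shows clear excess following row 1 or 5, respectively.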